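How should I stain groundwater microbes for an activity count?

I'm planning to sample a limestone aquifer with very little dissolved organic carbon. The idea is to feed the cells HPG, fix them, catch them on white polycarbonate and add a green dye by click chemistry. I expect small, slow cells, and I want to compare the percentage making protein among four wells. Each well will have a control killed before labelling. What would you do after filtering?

Click with picolyl azide and copper protectant, using the whole kit formulation. The advantage is established for Southern Ocean prokaryotes, where ordinary azide yields roughly half as many positives, and slow groundwater cells are similar enough that I'd use it for yours. Adding twice the copper or ordinary azide gives no clear improvement.

Put each wedge in 300 µl of mixture with 10 µM Alexa Fluor 488 picolyl azide and a 2:1 CuSO4/protectant mix (2 mM copper). Leave it for 30 minutes in the dark at room temperature, then rinse.

Don't coat the filters in agarose beforehand. That doubles background in aged seawater, and skipping it costs little. Glass gives about a third of the membrane's background in such water, so dry your clicked wedges cell-side down on slides coated with 3% gelatine and lift off the membrane. Check recovery with counts before and after, and examine the peeled filter, as fragments can inflate the tally.

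Photograph all four wells and their controls at one exposure. Choose a cutoff that leaves fewer than 2% of killed cells positive, and compare the percentages above it.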